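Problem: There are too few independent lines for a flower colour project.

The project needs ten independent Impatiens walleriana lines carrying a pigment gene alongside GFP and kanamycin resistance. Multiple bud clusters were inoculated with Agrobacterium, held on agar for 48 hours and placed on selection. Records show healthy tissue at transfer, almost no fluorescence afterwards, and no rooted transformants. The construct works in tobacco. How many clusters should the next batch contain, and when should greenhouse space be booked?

Likely cause: Co-culture ended too soon, so this batch is a poor basis for scaling up. These clusters need six or seven days with Agrobacterium. After the customary two or three, even a large batch may yield next to nothing.

Remedy: Lengthen co-culture to six days and replace the agar with almost dry filter paper. Make both changes, since a long stay on a moist surface invites overgrowth. Barely damp paper can hold the bacteria back for up to ten days.

1. Take 5 mm clusters from stocks two to seven months old that have been subcultured monthly.
2. Soak them for 30 minutes at room temperature in bacteria at OD600 0.5, suspended in half-strength MS containing 30 g/L sucrose and 200 µM acetosyringone at pH 5.4. Draw off the suspension.
3. Arrange ten per 100 mm dish on paper moistened with about 40 µL of inoculation medium.
4. Keep them dark at 24°C for the full six days, inspecting for desiccation and bacterial spread.
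5. Pass them straight to bud multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin.
6. Elongate shoots under that selection, then reduce kanamycin to 35 mg/L for rooting.
7. Accept plants that fluoresce uniformly and have molecularly confirmed integration. All shoots from one cluster count as one line.

Planning: Roughly a third of clusters may fluoresce, but expect fewer to give stable plants. Run a pilot and divide confirmed lines by clusters inoculated. Divide ten by that fraction to estimate the batch size, then add a margin. Book the greenhouse allowing five to eight weeks for shoots, plus elongation and rooting.

Limits: The timing rests on narrow evidence. For an untried cultivar or strain, compare three, five, six, seven and nine days on four plates each, and repeat. Score at one fixed time after inoculation, and keep the shortest period giving near-best expression and healthy shoots.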